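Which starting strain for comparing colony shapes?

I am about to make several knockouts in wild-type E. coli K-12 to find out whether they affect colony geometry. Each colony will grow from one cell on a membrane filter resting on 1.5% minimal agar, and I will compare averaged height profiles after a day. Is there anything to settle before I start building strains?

Delete the flagellin gene, fliC, first. Build every knockout in that parent and use it as your control. Your cells will sit on the filter, where they can move despite the hard agar underneath. Motile strains therefore form lopsided, variable colonies whose averages can hide small phenotypes, whereas ΔfliC colonies are reproducible and axially symmetric. Keep flu and fimA intact, since removing these adhesins is unnecessary and could change shape. The evidence covers few conditions, so image wild type beside ΔfliC at 24 hours and check symmetry and replicate agreement before averaging.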